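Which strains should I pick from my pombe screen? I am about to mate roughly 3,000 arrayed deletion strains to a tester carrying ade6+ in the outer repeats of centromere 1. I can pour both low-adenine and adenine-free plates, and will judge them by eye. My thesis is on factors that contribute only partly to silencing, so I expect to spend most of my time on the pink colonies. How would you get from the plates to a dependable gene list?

Build your shortlist from growth on the adenine-free plates. Colour does about as well for strong defects, but among the partial ones you care about, growth is roughly four times richer in known silencing genes, though that figure rests on little evidence. Picking by colour nearly doubles the strains to chase and yields no more known genes.

1. After the cross, pin four colonies per strain on each medium. Five days at 32°C on selective PMG agar, then two days at 4°C, is a workable schedule.

2. Include wild type, clr4Δ as a strong mutant and sir2Δ as a mild one. Make sure you can tell the mild control from wild type.

3. Score growth and colour separately, from 1 for strong derepression to 4 for wild type. Provisionally keep all of growth classes 1 and 2, regardless of colour.

4. For every class of each readout, calculate the number of known silencing genes divided by the number of strains. Extend your list class by class until known genes stop appearing, and check that it contains some mild mutants.

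5. Measure native centromeric transcripts by RT-qPCR. Expect only about half of the unannotated hits to pass.

6. Retest the negatives with ura4+ at the same site to identify effects specific to ade6+. This cannot replace RT-qPCR, because a mutant occasionally derepresses both reporters while the native repeats stay silent.

7. Verify by PCR your hits and any known genes you missed, since some library strains retain the supposedly deleted gene. Remake new hits as independent deletions before studying them.

Growth misses some real factors, including SHREC components, so don't call unlisted genes dispensable. Strains that are merely pink could be false leads or weak, unannotated mutants. Keep their scores as supporting information, and work from growth unless step 4 shows that colour does better on your plates.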